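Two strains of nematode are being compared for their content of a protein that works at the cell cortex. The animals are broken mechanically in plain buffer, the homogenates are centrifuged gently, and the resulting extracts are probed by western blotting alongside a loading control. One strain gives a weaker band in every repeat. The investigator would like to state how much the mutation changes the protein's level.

**How is such a band produced?**

It comes from whatever stays suspended. Without detergent, even 1,000 rpm can sediment a large, strain-dependent share of a cortical protein.

**Why are repeats and loading controls insufficient?**

Every repeat discards the same fraction, and the control need not sediment with the target. An apparent twofold loss can survive both.

**What should be measured instead?**

Blot uncleared animals boiled in SDS to establish abundance. Separately, resuspend each pellet to its supernatant's volume, load equal volumes, and compare pellet/(pellet + supernatant). A larger share with an undiminished total means redistribution.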